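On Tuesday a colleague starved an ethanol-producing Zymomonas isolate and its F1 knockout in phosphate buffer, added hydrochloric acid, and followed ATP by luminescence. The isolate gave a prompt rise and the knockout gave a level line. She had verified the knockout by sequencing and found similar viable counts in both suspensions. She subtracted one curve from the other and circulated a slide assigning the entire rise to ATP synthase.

Give every starved strain a parallel 5 mM glucose pulse before accepting any as background, and include an FO knockout in the repeat. Living, correctly sequenced F1 knockouts can still have lost substrate-level ATP production, so her level line is inconclusive. An FO knockout that handles glucose normally may still rise after acid, which would shrink her estimate.

She should subtract mock-corrected acid responses, per biomass, only for a mutant matching the parent on glucose. Until then, the slide should say that synthase activity is plausible and metabolic impairment remains possible.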